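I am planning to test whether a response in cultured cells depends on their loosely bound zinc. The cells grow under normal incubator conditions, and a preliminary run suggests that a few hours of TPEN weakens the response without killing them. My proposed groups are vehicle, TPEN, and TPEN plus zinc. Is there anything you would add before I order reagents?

Order PSP-2, a Cu(I)-selective chelator that crosses membranes. Your essential comparison is vehicle, TPEN, PSP-2, and PSP-2 carrying equimolar Cu(I), all in one experiment.

The reason is that TPEN depletes copper too. Oxygen converts TPEN-bound Cu(I) to very tightly held Cu(II), which steadily draws copper away from cellular ligands. Filling TPEN with zinc stops that process, so recovery in your third group would not name the metal. Keep that group only if there is room.

Set concentrations by viability, checking the copper complex as well. For fibroblasts, 10 µM PSP-2 for five hours is a reasonable start. Neurons or longer exposures need separate titration, with TPEN beginning below 1 µM. Verify metal losses by inductively coupled plasma mass spectrometry if material allows.

An effect of PSP-2 that disappears on loading implicates copper, without ruling zinc out. An effect of TPEN alone, despite verified copper loss with PSP-2, favors zinc but leaves manganese and iron open, so add zinc imaging or a transporter knockdown. If loaded chelators still act, suspect off-target effects.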